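Trimming an unusually long predicted secretion signal from a fungal protein can stop a plant immune receptor from responding to it. The cut is meant only to prevent export, but possibly also takes residues needed for stability or recognition. Any removal can cost more functions than intended, and so mislead about the one under test.

**Exercise**

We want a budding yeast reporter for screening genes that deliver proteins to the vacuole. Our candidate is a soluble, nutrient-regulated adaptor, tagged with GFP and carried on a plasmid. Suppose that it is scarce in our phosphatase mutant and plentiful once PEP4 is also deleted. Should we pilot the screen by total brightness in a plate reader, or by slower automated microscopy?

**Solution**

The reporter's credentials rest on one removal, which may have two effects. PEP4 deletion corresponds to the trim, and vacuolar digestion to export. The unintended casualty may be the nutrient signal that destabilizes the adaptor. If so, a brightness screen could collect signaling genes and mislabel them as delivery genes.

Choose microscopy, because PEP4 deletion can bring a protein back almost to wild-type abundance without any evidence that it reaches the vacuole. Shorter cuts can help with the fungal protein, but here the side effect may follow from losing proteolysis itself, so observe delivery directly.

Image wild type, both single mutants and the double with the vacuolar stain CMAC. Require vacuolar accumulation in the double, plus luminal fluorescence and a 27 kDa free GFP band in the phosphatase mutant. Compare phosphatase-treated and untreated extracts to see whether rescue reduces phosphorylation. If the recovered adaptor is cytoplasmic, choose another reporter.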